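Why do wrong products so often look right? I have been reading about maleimide dyes, which are meant to label a protein's cysteine. If that cysteine is locked in a disulfide, a long incubation decorates amines instead. The protein glows and can even work in a binding assay.

Another account concerns libraries that capture the starting ends of RNAs. An unmodified primer gives rise to artifacts that travel through the procedure like real tags, possibly because the enzyme copies to the primer's tip and adds the capture handle there. In each, a reactive step strays beyond its intended site.

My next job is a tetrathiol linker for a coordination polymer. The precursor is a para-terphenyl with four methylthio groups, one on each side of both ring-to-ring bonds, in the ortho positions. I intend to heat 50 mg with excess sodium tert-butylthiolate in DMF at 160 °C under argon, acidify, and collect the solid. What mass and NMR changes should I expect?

I too am asking a strong reagent to confine itself to one site, when others may respond and give something deceptively similar. Thiolate is my dye or enzyme, the aryl–sulfur bonds are my amines or primer tip, and vanishing methyl signals would be my misleading glow.

The particular reaction has to come from sulfur chemistry. A 2,2′-bis(methylthio)biaryl treated this way can shed one sulfur and become mainly a dibenzothiophene, perhaps driven by forming an aromatic ring. My precursor contains that arrangement twice. Closure is only a suspicion here, but it could leave me attempting polymerisation with no thiols at all. And while a primer's end can be capped, I have no proven way to protect these bonds.

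So I'll count sulfurs before thinking about oxidation state. Soft-ionization accurate mass should show a loss of 56.063 for tetrathiol, 60.094 for the double disulfide, or 124.038 for two closures. One closure would give 90.050 or 92.066. Strong deshielding of the protons beside the ring junctions will be my early alarm. If sulfur has gone, I'll test cooler, briefer runs and check each by mass.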